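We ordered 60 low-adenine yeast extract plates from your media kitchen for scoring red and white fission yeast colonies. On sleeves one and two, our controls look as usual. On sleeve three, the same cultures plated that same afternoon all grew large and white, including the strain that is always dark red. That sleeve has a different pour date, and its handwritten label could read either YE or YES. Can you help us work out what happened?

Sleeve three is most likely YES, or YE that received adenine by mistake. YES usually contains about 225 mg/L adenine, which suppresses the red pigment and lets adenine-requiring strains grow large. That fits your dark red control turning white, and the normal results on the other sleeves clear your cultures. I'm sorry for the unclear label and the lost time.

Please set that sleeve aside and disregard its color scores. Send us a photo of the label, the pour dates and the number of plates affected, so we can check the preparation record and arrange replacements. There are three things for us to look for:

- A sleeve from a YES batch may have gone into your order, which is likeliest if YES was poured that day.
- A YE batch may have received the full supplement mix, or been made from premixed YES powder.
- A different yeast extract lot may have contained more adenine, although that more often gives paler colonies than pure white ones.

To confirm it, streak your dark red strain on an unused plate from sleeve three, one from a good sleeve and a known YES plate. After three to four days at 30 to 32 °C, sleeve three should match the YES plate. You needn't wait for that result to repeat the experiment.

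The colonies on sleeve three should still be usable. You can replica plate or restreak them onto spare plates from the first two sleeves, but for red and white percentages or sectoring, replate from liquid culture at about 200 to 300 cells per plate. Longer incubation or chilling won't make the original plates reliable.

For the replacements, ask for the same recipe and yeast extract lot as sleeves one and two, with "low adenine" written out in full. Testing one plate from each new pour date with your red and white controls will catch this before it costs you an experiment.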